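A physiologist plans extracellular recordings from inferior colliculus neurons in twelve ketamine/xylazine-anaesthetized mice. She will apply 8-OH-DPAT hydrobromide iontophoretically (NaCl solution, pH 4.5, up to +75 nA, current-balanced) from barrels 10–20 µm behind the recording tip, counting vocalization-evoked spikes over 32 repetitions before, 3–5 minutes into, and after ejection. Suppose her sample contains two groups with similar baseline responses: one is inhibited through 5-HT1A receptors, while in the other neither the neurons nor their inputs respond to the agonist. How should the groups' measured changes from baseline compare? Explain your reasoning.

The 5-HT1A-sensitive group should show a clear fall in evoked spike count during ejection, followed by gradual recovery. The insensitive group should remain near baseline, with small fluctuations in either direction. Because their baselines are similar, the difference should appear in both absolute and percentage changes.

Activated 5-HT1A receptors couple to Gi/o proteins, which open potassium channels and hyperpolarize the cell. The same vocalization then brings the neuron to threshold less often. At pH 4.5, 8-OH-DPAT is positively charged, so positive current ejects it, and three to five minutes is ample for it to spread over 10–20 µm. Recovery may take many minutes because this lipophilic drug clears slowly. In the second group, neither the neurons nor their inputs respond, so the drug has no direct or indirect route by which to change firing.

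The main alternative to consider is that ejection itself changes firing through current or acidity. To erase the contrast, such an artefact would have to overwhelm the drug effect or act differently on the two groups. Current balancing minimizes net current at the tip, and a pH 4.5 solution contains only about 30 µM free protons, so they carry very little of the current and enter buffered tissue. Both groups also receive the same treatment. Slow drift in anaesthesia is likewise shared, and would not be expected to follow the onset and end of ejection in just one group.

Averaging over 32 repetitions reduces trial-to-trial noise, although weakly inhibited cells may still overlap with insensitive ones. The size of the suppression depends on local dose and receptor expression, but the expected comparison is a reversible decrease in the sensitive group and approximately no mean change in the other.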